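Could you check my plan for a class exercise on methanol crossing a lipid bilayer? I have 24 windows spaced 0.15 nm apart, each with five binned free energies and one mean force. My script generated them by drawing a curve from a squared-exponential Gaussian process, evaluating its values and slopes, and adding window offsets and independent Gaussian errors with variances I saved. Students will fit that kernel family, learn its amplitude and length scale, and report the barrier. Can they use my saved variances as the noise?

The noise in a Gaussian process has to cover everything that separates the observations from a curve the kernel can describe. In molecular simulations, that includes kernel mismatch, numerical error and unmodeled correlations. Fixing the noise at sampling variances can then collapse the length scale, so you would infer one noise variance for values and another for forces.

Your curve, however, came from the very kernel family being fitted, and its errors are independent with known variances. Nothing is left unaccounted for, so go ahead with your saved numbers.

1. Build the joint value and slope covariance K from k = w² exp[−(x−x′)²/(2ℓ²)].
2. Add your variances and tiny jitter to the diagonal to obtain C.
3. Remove the offsets with P = C⁻¹ − C⁻¹H(HᵀC⁻¹H)⁻¹HᵀC⁻¹, where H marks each value's window and is zero for slopes.
4. For observations y, sample only ln ℓ and ln w, using ½Σᵢ[ln Pᵢᵢ − (Py)ᵢ²/Pᵢᵢ] plus broad log priors.
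5. Average the predicted profiles, and have students compare their barrier with that of the generating curve.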